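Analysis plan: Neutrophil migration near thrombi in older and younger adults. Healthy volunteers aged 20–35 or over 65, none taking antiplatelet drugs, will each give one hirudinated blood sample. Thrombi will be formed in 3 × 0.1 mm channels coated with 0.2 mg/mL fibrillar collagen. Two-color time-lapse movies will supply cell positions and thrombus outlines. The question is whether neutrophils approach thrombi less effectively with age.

Only movies acquired during uninterrupted whole-blood perfusion will enter the main analysis. Buffer exchange or stopped flow would simplify imaging, but both slow healthy cells and remove their upstream orientation, which could conceal an age difference.

Samples will receive 1 µM DiOC6 and 2 µg/mL Hoechst and run within three hours at 100 s⁻¹. From Q = γwh²/6, this requires 30 µL/min, or 0.9 mL plus dead volume. Recording will span minutes ten to thirty.

Thrombi will be resegmented as they enlarge. Rolling cells will be removed after inspection of tracks and speed distributions. Outcomes will be crawling speed, step angle to flow and center-to-edge distance to the nearest thrombus. Each donor's distances will be compared with random tracks matched for number, length and speed, with random origins in the same field.

Age groups will be compared at donor level once younger donors show upstream bias and proximity. Speed alone will not count as chemotaxis. Because the magnitude of washout effects is uncertain, separate washed channels will serve as negative controls.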